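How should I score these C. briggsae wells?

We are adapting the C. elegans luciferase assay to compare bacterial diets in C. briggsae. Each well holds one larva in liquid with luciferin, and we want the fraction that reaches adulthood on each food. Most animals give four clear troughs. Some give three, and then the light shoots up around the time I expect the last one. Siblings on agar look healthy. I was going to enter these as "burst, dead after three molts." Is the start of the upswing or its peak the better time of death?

Use neither for now, because the animals may still be alive. In C. elegans, an upswing where a trough belongs can mean that the worm tried to molt and could not shed its pharyngeal cuticle. Bursting increases the light too, so brightness cannot separate the two. The shedding link comes from endpoint microscopy of one double mutant, lin-28; lin-46, and the extra light is unexplained. In your species it is a possibility to test, as follows.

1. Group the traces into ordinary troughs, a clean end to molting, an upswing instead of a trough, an upswing after a finished trough, and partial troughs. Yours belong to the third group, which suggests a shedding problem. An upswing after the last molt would suggest bursting, and partial troughs may be abnormal molts.

2. Count molts in sequence within each well, since diet can shift their timing.

3. End a run after the upswing and retrieve the worms, recording which trace belongs to each. Take normal-trace animals of the same strain and diet too. This step matters most. A shedding defect can be confined to liquid culture, so your healthy plates do not exclude it.

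4. View both head and vulva with differential interference contrast optics. Old cuticle tethered through the mouth plug, sometimes with the pharynx partly pulled out, shows failed shedding. Tissue spilling through the vulva shows bursting. Late embryos inside the mother argue against immediate death, but starvation can cause retention, so they do not prove a vulval defect.

5. List attempted and completed molts separately, with the diet and culture conditions. A confirmed case counts as four attempted and three completed.

6. Treat the count from any truly burst worm as a minimum. In C. elegans, blocking vulva formation with cdk-1 RNAi, beside an empty-vector control, can uncover later molts. Ordinary C. briggsae responds poorly to feeding RNAi, so validate delivery before trying that.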